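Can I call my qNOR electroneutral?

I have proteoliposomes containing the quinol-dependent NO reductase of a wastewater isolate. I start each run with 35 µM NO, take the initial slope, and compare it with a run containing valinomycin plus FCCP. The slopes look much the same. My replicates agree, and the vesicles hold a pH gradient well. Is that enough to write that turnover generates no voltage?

The rate after adding an ionophore reflects both relief from the gradient and any direct effect on the enzyme. These can cancel, however tight your vesicles are. Valinomycin can cost a qNOR roughly 30% of its activity, although nobody should assume that figure holds for every homologue.

First assay detergent-solubilised enzyme with valinomycin, FCCP, both, and solvent under your working conditions. Calculate f = rate with compound / rate with solvent. Then uncouple fresh liposomes using only a protonophore with f near 1. If FCCP fails, screen 10 µM CCCP. Dividing your old ratio by f is only a rough correction, since micelles and membranes take up ionophores differently.

Also abandon those initial slopes. Above roughly 20 µM, NO can suppress the uncoupled rate more than the coupled one. Follow both runs to exhaustion and calculate uncoupled/coupled at one low concentration, say 7 µM.

If stimulation appears, confirm it with another donor system and a non-electrogenic cytochrome c-dependent reductase as a negative control. Otherwise, write "consistent with electroneutrality", because a gradient-insensitive limiting step could hide charge transfer. A direct voltage measurement resolves that.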